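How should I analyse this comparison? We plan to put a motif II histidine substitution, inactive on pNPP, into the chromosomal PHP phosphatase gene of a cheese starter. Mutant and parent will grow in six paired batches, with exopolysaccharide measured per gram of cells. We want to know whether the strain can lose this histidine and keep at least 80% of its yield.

Unequal growth is the obvious objection, but you already normalise to cell mass.

Your design resembles those in which an apparently disabled protein goes on working. A binding-defective mutant of the chaperone TAPBPR, for example, still brings immune proteins to the cell surface when overexpressed, probably by helping immature ones. Your mutant may likewise still dephosphorylate its partner kinase despite the pNPP result.

That misleads only someone who takes normal yield to mean that catalysis is unnecessary. You are asking whether the histidine is necessary, and the yield answers that however the polymer gets made.

So go ahead. Calculate the log mutant-to-parent ratio for each pair, find the mean and its confidence interval, and transform back. Your criterion is met if the lower limit exceeds 0.8.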